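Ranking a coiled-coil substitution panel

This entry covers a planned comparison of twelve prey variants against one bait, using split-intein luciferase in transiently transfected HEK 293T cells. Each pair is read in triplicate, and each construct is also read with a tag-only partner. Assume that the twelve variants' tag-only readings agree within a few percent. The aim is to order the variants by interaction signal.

1. Compare the products of the bait and prey tag-only readings. When these differ widely, division over-penalizes the high ones, because background grows less than proportionally, and a log-log line fitted to non-binders is needed. Here, one shared bait and closely matched preys give practically one product.
2. Average each triplicate and divide by its product as usual. An almost constant divisor rescales every variant alike.
3. Treat gaps within replicate scatter as ties, since noise can reverse them, and report the variants in order of divided signal.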